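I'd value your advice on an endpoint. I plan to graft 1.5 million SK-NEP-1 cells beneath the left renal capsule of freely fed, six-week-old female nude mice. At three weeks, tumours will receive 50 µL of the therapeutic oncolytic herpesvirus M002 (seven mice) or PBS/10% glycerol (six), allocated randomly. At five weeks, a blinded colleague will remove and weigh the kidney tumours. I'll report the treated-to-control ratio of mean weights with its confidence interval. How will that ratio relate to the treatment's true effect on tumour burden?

Let's write down what goes on the balance: tumour, plus whatever kidney cannot be separated from it. A proportional error shared by both groups cancels in our ratio, but an added weight does not, so we need some sizes. A mouse kidney weighs roughly 0.15 to 0.2 g, while established SK-NEP-1 grafts at five weeks are likely to be on the scale of a gram or several.

Could treatment shrink the specimens just by making the mice smaller? Suppose treated animals ended up 10% lighter and their kidneys followed in proportion. We would lose about 0.02 g, or 1% of a 2 g specimen, which cannot mimic a worthwhile response. Dividing by body weight would not help, especially as the tumour contributes to that weight.

Next, let's leave the kidney in both groups. If the true tumour means were 2.0 and 1.0 g, we would measure about 2.17 and 1.17 g, giving 0.54 instead of 0.50. That pulls us slightly towards no effect, but by much less than the likely uncertainty with seven and six mice. It would matter mainly if the grafts grew poorly or treatment nearly eliminated them, leaving mostly kidney.

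We should also ask whether a gram means the same thing in both arms. Virus-treated tumours may contain more dead tissue and inflammatory fluid, so weight could understate the loss of living cells. However, two weeks allows differences in growth to accumulate, and large control tumours become necrotic too. Both arms receive the same injection volume, which will long since have been absorbed.

So we can expect your ratio to be a fair estimate of the effect on tumour mass at five weeks, probably slightly conservative, with a fairly wide interval. Keep the endpoint, dissect both groups the same way, and state whether the weights include the kidney.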